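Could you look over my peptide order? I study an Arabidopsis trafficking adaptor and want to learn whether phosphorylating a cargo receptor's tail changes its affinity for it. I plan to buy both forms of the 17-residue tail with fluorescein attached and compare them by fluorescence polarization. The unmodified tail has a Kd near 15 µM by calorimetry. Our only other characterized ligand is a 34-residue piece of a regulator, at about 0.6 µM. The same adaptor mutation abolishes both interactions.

Put the fluorescein on the regulator fragment, and buy both tails unlabeled. At 1 µM adaptor, only about 6% of a labeled tail would be bound, giving little signal. A dye can also make a soluble peptide insoluble, even when attached far from the motif. The shared mutation suggests that the much tighter regulator uses the same site, so it can report on both tails.

Keep its proven 34-residue boundaries, check that it dissolves once labeled, and titrate adaptor to measure its Kd. For half binding, set total adaptor to that Kd plus half the tracer concentration.

Next, titrate the unmodified tail to roughly twenty times its expected inhibition constant, about 300 µM if solubility allows. Require a sigmoidal fall toward the polarization of free tracer. That establishes competition and gives you a positive control.

Repeat with the phosphorylated tail, and fit both curves to the full competitive equilibrium, because IC50 values overstate inhibition constants. If the phosphorylated form barely competes, report only a lower limit on its constant. Check the ranking by calorimetry.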